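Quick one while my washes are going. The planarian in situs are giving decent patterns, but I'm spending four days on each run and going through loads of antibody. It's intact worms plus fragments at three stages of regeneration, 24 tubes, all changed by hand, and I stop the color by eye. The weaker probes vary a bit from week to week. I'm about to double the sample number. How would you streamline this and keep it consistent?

Move the worms into mesh-bottomed baskets in 24-well plates, so each wash means lifting a rack into a prefilled plate. Pool intact worms and stages that share a probe wherever you can tell them apart, but separate any needing gentler proteinase K. Try one plate first, checking for damaged blastemas.

It will still take about four days, but with much less handling. To save antibody, use around 300 µl per well and compare 1:2,000 with 1:4,000 anti-DIG. Strong probes usually tolerate reused antibody, kept at 4°C.

For consistency, fix size-matched worms in bulk, aliquot one large batch of each probe, and develop at a fixed temperature. Set each probe's stopping time using a reference sample included in every run, and stop all compared stages together. For weak probes, add 10% polyvinyl alcohol to the developer.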